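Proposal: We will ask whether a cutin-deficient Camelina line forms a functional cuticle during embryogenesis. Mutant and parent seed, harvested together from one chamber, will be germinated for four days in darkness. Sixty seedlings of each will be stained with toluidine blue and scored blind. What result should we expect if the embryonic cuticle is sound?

Review: Differences in seed age or growing conditions are no concern, since the lots share a harvest and a chamber. However, the barrier is built at one stage and tested at another. A late test includes any failure that arose in between, possibly because growth strains a weak structure. Here, four days of elongation intervene, so you might see blue seedlings even with a sound embryonic cuticle, and blame embryogenesis wrongly.

In Arabidopsis, a cutin mutant can leak as a seedling although its embryos stain like wild type. For Camelina this is only a suspicion, which staining both stages should settle. Dissect embryos that fill the seed but have not dried. Try one minute in 0.05% toluidine blue with 0.4% Tween 20, followed by five rinses. Normal Arabidopsis embryos only begin excluding dye around mid torpedo, so first stain a parental age series to find when Camelina seals, then compare uninjured, stage-matched embryos. Claim an embryonic defect only if the mutant embryos themselves leak.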